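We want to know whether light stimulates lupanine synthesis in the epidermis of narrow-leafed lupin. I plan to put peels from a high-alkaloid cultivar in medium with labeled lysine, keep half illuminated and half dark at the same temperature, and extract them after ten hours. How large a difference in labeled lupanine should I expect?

Both groups receive a second treatment, which is ten hours of separation from the leaf. When preparing a tissue disrupts the property being measured, the disruption can swamp whatever you meant to test.

With these peels, expect very little lupanine in either group. Some six hours in medium removes nearly all their alkaloids, through a process nobody has identified. You might conclude that light does nothing, or that the epidermis is inactive, without having tested either idea.

Apply light and darkness to whole detached leaves taking up 5 mM labeled lysine through their petioles. Peel only as you harvest, freezing peel and remainder from three leaves per treatment at 0, 6, 10, 18 and 24 hours. Measure labeled lysine alongside labeled and unlabeled lupanine, since light changes transpiration and hence delivery. Use early mass spectrometry imaging to help distinguish local synthesis from import.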